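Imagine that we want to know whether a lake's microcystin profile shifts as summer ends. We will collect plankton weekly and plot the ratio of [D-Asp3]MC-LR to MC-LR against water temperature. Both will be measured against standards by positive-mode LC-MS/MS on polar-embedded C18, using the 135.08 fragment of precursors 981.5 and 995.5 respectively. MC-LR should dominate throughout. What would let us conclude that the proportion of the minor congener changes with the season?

Before any regression, establish what is in the numerator. The dmAdda variants, isomers short of one methyl on the Adda backbone, overlap [D-Asp3]MC-LR on this column and register in its transition. If they were present and varied, you could draw a seasonal trend for a congener that never changed. Their usual abundance in blooms is unknown, so we look.

Run extracts from across the season with the standard. Establish the analyte from 539.3, 375.2 and 599.4. Then inspect 553.3, 361.2 and 585.3 beneath its peak. When those three rise together beyond the standard's traces, the numerator includes variants.

You might recover a selective numerator using 539.3, with 375.2 as qualifier. That is worth trying, but these ions are weak for a scarce analyte, and you must validate their performance and quantitation limits. You must also show, with a standard, that [Dha7]MC-LR separates, since it produces 539.3 too.

If the variant ions are absent at adequate sensitivity, fit your trend. If they appear, plot summed isomers over MC-LR, and withhold the congener claim until a selective transition is validated.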